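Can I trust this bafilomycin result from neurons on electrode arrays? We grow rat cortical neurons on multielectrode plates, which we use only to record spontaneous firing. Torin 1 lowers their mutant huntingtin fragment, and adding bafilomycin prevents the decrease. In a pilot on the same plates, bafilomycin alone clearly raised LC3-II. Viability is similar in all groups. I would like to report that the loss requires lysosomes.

Yes, that reading is reasonable. Electrodes become a concern when they deliver stimulation during drug exposure, because this can push LC3-II back toward vehicle levels and make an unstimulated pilot misleading. Yours only record, so there is no applied stimulus to validate the inhibitor against.

Make the ordinary comparison. Across independent cultures, estimate the Torin-induced huntingtin decrease with and without bafilomycin, then test whether those decreases differ. A reproducible rescue in healthy neurons supports lysosome-dependent clearance, and you can report it with your pilot as the drug control.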